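# A predatory bug given rich food every other two-day period eats little poorer prey in between

When you alternate test prey with rich food in a predator feeding or toxicity assay, you might expect equal time on each to halve prey intake and prey-borne exposure. Adult Orius majusculus take far less. When Ephestia eggs alternate with young Spodoptera littoralis larvae every two days, the bugs remove only about a third as many larvae per prey period as they do on larvae alone. With both foods offered together, they remove about a tenth. These ratios are approximate, because missing larvae are not necessarily eaten and the number offered can affect removal.

The bugs tolerate two-day gaps. Over about three weeks, females alternating eggs with no prey survive about as well as continuously fed females and lay roughly two thirds as many eggs. The likely reason for low prey removal is that well-fed bugs live on reserves and mostly ignore inferior prey, although egg-reared bugs could instead be avoiding unfamiliar, moving prey.

Alternation does not guarantee that toxic effects disappear. Frozen spider mites from Mpp51Aa2 Bt cotton still cut total fecundity by about a third when alternated with eggs, compared with about 60% when fed alone. The dose ingested under alternation isn't established.

Whichever cause is right, start by counting prey removed under each schedule, and keep exclusive feeding as your worst case. The counts are working if losses under exclusive feeding clearly exceed losses without predators. Also include rich food alternating with no prey, starting half the replicates on each phase. This control is informative if its predators survive the gaps. If they perform as well as those given test prey between rich meals, that prey adds no detectable benefit.

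The low removal holds for egg-reared adult pairs given these larvae in small laboratory dishes, on both Bt and non-Bt cotton. It isn't established for mites, nymphs, other predators, other gap lengths, foods of similar quality or the field.

Check your own system first. Run prey-only, alternating and predator-free dishes with the same surplus of prey for two or three cycles. Correct for background losses, and calculate removal per living predator per prey period. Divide the alternating value by the prey-only value.

Then, as an untested first estimate of relative intake and dose, try multiplying that ratio by the fraction of time prey is offered. Start near 0.3 for alternation or 0.1 for simultaneous feeding, and refine with your counts. Equal alternation would give about 15% of prey-only intake.

If your ratio is near 1, keep using the schedule to approximate intake. If it is much lower, base your planning and exposure estimates on the measured ratio.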